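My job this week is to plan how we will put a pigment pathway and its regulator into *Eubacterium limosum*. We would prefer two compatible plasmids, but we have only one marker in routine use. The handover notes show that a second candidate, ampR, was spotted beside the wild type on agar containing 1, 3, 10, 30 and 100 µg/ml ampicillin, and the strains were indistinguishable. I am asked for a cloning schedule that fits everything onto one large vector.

A resistance titration describes one gene with one drug in one medium. These plates therefore rule out ampicillin agar at the doses tried, but they do not yet force us onto a single vector. In this species ampR can protect against low ampicillin doses in broth, and it can select on carbenicillin agar at roughly 15–25 µg/ml. Reusing the old series with carbenicillin would jump straight over that range.

Before scheduling any cloning, I will put the ampR strain and a control on opposite halves of carbenicillin plates at 5, 10, 15, 20, 25 and 35 µg/ml. I need the lowest dose that stops the control and the highest that the marked strain survives. The expected range rests on qualitative work with one strain, so our own plates must decide. I will titrate both drugs in broth too, since the plasmids have to persist in liquid.

If a gap appears, I will plate fresh transformants within it beside a no-DNA control and confirm the plasmid in the colonies. Clean selection would keep our two-plasmid design, with the large vector as the fallback.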